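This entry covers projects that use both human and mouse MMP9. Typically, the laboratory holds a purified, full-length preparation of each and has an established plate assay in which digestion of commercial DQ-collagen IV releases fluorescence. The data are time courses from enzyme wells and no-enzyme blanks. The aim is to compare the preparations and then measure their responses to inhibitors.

1. Record the substrate's species. Commercial DQ-collagen IV is human, and active mouse MMP9 can appear dead on it.
2. Activate both enzymes with APMA overnight at 37°C, because the full-length proteins are latent.
3. Compare them on 25 µg/ml DQ-gelatin for 30 minutes, because both cleave it. Begin with 0.25 nM human and 1 nM mouse enzyme.
4. Calculate (sample slope − blank slope) / enzyme concentration only where a dilution series shows proportional initial rates. Outside that range, the value depends on the dilution chosen.
5. Check each enzyme at 1 nM on 25 µg/ml collagen IV for three hours at 37°C. Expect a human signal and no mouse signal above background. Local confirmation matters because the mouse finding rests on little evidence.
6. Interpret a flat mouse trace using both controls. Human cleavage of the same collagen lot clears the substrate, and mouse cleavage of gelatin clears the enzyme.
7. Test inhibitors of mouse MMP9 on gelatin or a quenched peptide, because percent inhibition has no meaning without cleavage.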